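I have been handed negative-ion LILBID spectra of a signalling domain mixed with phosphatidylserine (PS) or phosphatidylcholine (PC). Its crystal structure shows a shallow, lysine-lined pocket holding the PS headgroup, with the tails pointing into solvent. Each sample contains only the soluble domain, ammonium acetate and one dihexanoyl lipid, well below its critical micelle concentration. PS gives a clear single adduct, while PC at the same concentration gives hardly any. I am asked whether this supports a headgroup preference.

My first reading is that the pocket recognises PS through charge and hydrogen bonds. Is there a reason to distrust that?

Such reasoning fails when counting lipids left on a scaffold protein after the laser breaks up a nanodisc. There, dioleoyl PC, PS and phosphatidylglycerol (PG) come out about equal. Counts fall with smaller scaffolds or short saturated PG, while PC stays high. The likely explanation, still untested, is that the scaffold mostly touches tails.

These tubes contain no scaffold and no bilayer. The lipids are free molecules, and the part that this protein touches is the headgroup. Both lipids also have identical chains, so chains cannot account for the difference. The ordinary reading applies.

I will integrate the free and bound protein peaks at matched laser energy and calculate the bound fraction as bound area / (bound area + free area). After checking that replicates agree, I will report that the spectra support a preference for PS, consistent with the crystal structure.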